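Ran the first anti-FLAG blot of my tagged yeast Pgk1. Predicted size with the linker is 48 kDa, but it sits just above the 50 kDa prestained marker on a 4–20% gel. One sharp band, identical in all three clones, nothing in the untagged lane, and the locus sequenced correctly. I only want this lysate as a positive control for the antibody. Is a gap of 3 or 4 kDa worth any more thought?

No, that's well within normal for SDS-PAGE. Prestained markers give only approximate sizes and shift with the gel and buffer system, and the acidic FLAG tag often slows a protein slightly. With one sharp band in three clones, a clean untagged lane and the correct sequence, you have your positive control.

Pick one clone, make a glycerol stock, and freeze single-use aliquots of lysate in sample buffer, along with some untagged lysate as the negative. Note the apparent size and the ladder you used for future comparison.

Pgk1 is very abundant, so start with 1 to 2 µg of total protein and leave an empty lane beside it, or it may swamp fainter FLAG bands on long exposures.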